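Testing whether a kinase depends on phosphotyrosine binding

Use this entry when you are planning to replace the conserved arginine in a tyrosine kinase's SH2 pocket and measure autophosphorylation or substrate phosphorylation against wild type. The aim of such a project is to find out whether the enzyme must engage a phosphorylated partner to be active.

1. Establish whether an SH2 contact supports catalysis. It does in Fes and Abl, so low mutant activity is ambiguous. Where no contact is needed, as in active Src, the usual interpretation is reasonable.

2. Collect matched, ligand-free ¹H-¹⁵N HSQC spectra of labelled wild-type and mutant SH2 domains, and plot each residue's change on the active-state interface. Human Fes R483M shifts signals there in the isolated domain. This isn't established for other mutants, so treat the map as your starting check.

3. Prepare wild-type, pocket-mutant and interface-mutant enzymes at equal concentration and activation-loop phosphorylation, because both affect rate. The interface mutant provides a reference for a broken contact.

4. Measure initial rates on a short unprimed peptide, with and without an SH2-binding phosphopeptide that cannot be phosphorylated. This is the key step, since spectra cannot show whether a shift matters to catalysis.

5. Read the ligand-free rates first, as lost binding cannot explain a deficit when there is nothing to bind. If the pocket mutant is slow there, try a different pocket substitution next.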